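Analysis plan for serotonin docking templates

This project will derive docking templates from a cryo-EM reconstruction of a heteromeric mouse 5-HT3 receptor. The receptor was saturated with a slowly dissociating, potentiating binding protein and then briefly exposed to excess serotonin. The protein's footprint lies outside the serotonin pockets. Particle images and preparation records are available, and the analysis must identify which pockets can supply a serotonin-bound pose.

Neither excess serotonin nor lid closure will qualify a pocket, because a potentiator applied first may remotely seal an unfilled site. We will flag every pocket whose lid belongs to a subunit the binder touches, counting minor contacts. Following asymmetric refinement, flagged pockets will be inspected at the contour that clearly shows serotonin in comparably resolved, unflagged ones. Only sites with their own ligand density will supply poses. Because this mechanism is tentative and extrapolated from another receptor, we will invoke it only if a serotonin-first preparation restores missing density.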